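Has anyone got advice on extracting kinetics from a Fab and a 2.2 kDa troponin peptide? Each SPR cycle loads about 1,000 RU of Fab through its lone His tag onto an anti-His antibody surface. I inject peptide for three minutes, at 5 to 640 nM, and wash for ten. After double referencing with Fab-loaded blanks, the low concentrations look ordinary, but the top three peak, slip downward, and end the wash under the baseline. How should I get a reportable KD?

Fit association and dissociation separately, stopping association before it turns down and giving dissociation a free offset.

Your curves suggest that peptide binding is releasing Fab from the chip. Your blanks never encounter peptide, so they cannot remove this effect. Your maximum peptide signal is only about 44 RU, and shedding just 1% of the Fab costs 10 RU. A global 1:1 model that must decay to zero will tend to read this as faster dissociation, while the early peak distorts ka.

1. Inspect the raw reference trace, since peptide binding there can also produce negative responses. If it is clean, continue with your double-referenced curves, exporting them if necessary.
2. End each association segment at its plateau, and fit R = Req × (1 − exp(−kobs × t)).
3. Fit a line to kobs against molar concentration C. Its slope is ka.
4. Set time to zero at the end of injection and fit each wash to R = A × exp(−kd × t) + offset. Allow negative offsets, because the surface now carries less Fab.
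5. Compute KD = kd/ka. If the rates are too quick to measure, fit the plateau heights before any decline to Req = Rmax × C/(KD + C), and quote only KD.

Then test the answer. The kobs plot should be straight, its intercept should roughly match kd, and kd should not increase with concentration. Move the fitting windows and leave out 640 nM to see whether the values hold.

These checks matter because the mechanism has not been established and the workaround has not been confirmed by an independent technique. A fixed baseline shift also only approximates a continuing loss. If the values wander or the residuals bend, rerun with a firmer attachment, such as biotin capture.

Report what you excluded and that you used a His-captured Fab. If your assay will use full-length IgG, measure that too, as its affinity can differ severalfold.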